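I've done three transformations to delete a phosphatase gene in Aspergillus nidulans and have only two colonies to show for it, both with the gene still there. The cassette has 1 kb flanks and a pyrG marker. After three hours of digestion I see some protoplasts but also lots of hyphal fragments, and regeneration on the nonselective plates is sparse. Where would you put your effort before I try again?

Put your effort into the protoplasts. The flanks are fine, and poor nonselective regeneration suggests too few viable cells.

Digest young, barely branched germlings, grown for roughly 12 to 14 hours at 30°C, with fresh enzyme such as VinoTaste Pro in buffered 0.6 M KCl. Check every 30 minutes and aim to finish within two hours. Filter through Miracloth, handle gently and keep the plates osmotically stabilised too. Aim for a million or more protoplasts per transformation.

Before spending more cassette, compare regeneration after dilution in stabiliser and in water, with uridine and uracil in the plates. The difference counts your viable protoplasts. Then include a pyrG plasmid control, and use an nkuA deletion host if available.

If controls work but the gene persists, test for essentiality by heterokaryon rescue.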